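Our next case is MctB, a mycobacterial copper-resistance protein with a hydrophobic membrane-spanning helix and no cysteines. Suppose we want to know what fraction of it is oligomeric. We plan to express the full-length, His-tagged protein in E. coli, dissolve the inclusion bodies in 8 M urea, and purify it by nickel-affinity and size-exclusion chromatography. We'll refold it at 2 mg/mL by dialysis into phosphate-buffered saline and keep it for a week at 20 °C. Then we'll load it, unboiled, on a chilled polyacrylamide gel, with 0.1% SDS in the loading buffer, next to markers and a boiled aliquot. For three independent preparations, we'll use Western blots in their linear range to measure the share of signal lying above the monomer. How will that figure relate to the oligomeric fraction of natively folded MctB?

Imagine that all three preparations show higher bands, boiling collapses them, and the blots are linear, yet the answer is wrong. The step those checks cannot see is refolding. You are removing urea from a protein with a membrane-spanning helix at 2 mg/mL, with no detergent or lipid to cover that helix, and then leaving it for a week. Non-native association is very likely to involve much or most of the material, even if the solution stays clear. Size exclusion before refolding cannot exclude it.

Such aggregates can survive cold 0.1% SDS and dissociate on boiling, just as a real oligomer might. Having no cysteines rules out disulfide links but does nothing against hydrophobic association. Agreement between preparations would only show that the aggregation is reproducible.

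The gel adds errors in the opposite direction, since SDS can separate native subunits and large aggregates may stay in the well or transfer poorly. These losses could be substantial, and there is no reason for them to cancel the first error.

Your figure will therefore mainly measure SDS-resistant aggregation of this preparation. It will probably overstate native oligomerization, but it is not even a dependable upper bound. Instead, express MctB into membranes, extract it with a mild detergent such as dodecyl maltoside, and analyse it fresh by size exclusion with detergent-corrected light scattering. Check that it is folded and forms a discrete species, then use crosslinking in mycobacterial membranes to test whether the same assembly exists there.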